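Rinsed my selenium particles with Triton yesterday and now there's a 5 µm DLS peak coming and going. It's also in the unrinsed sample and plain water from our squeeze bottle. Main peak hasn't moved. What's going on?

That is almost certainly dust or other stray material, most likely from the squeeze bottle. A peak that appears in plain water and the unrinsed sample can't be due to the Triton, and your unchanged main peak suggests the particles are fine.

Large specks scatter so strongly that one drifting through the beam can produce a peak in one run and be gone by the next. Around 5 µm is also near the upper limit of DLS, so the exact size means little.

Take fresh ultrapure water, pass it through a 0.2 µm filter, and discard the first milliliter or two. Use it to rinse a new cuvette and run a blank. Clean water should give a low, steady count rate, and any sizes the software fits to it are just noise. If you still see spikes, check for bubbles and dirty or scratched cuvette windows.

Then dilute your sample in that water, cap it, let it sit in the instrument for two minutes, and take three readings. Don't filter the selenium suspension itself, as you could lose particles and shift the distribution.

If yesterday's rinse used the same bottle, an occasional blip may persist in that sample. Note it and report the main peak, since dust can inflate the Z-average and PDI. There's no need to redo the prep.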